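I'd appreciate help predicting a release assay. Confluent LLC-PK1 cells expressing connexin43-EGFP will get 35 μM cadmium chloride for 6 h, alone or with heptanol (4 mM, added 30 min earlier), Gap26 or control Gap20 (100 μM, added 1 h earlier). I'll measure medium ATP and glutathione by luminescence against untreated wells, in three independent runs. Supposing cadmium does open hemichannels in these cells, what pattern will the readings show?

Open connexin43 hemichannels pass both ATP and glutathione, and both are far more concentrated inside cells than in the medium. Cadmium should therefore raise both readings, and blocking the channels should bring them down.

Cadmium is also toxic, so could ruptured cells supply the signal instead? Some injury is plausible at 35 μM for 6 h, and with millimolar stores inside, lysis of even a few percent of cells could register. To erase the expected pattern, though, damage unrelated to hemichannels would have to swamp release through them. Cadmium at tens of micromolar generally loosens junctions and stresses cells before it causes widespread rupture, and your peptide pair would expose such leakage, because it would be equal with Gap26 and Gap20. It would most likely leave a residual signal in the blocked wells. If opening the channels itself injures cells, the blockers would reduce that leakage too. The blockable signal would then include some material that did not pass through the pore, but the groups would rank in the same order.

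The expected pattern therefore holds. ATP and glutathione should be low in untreated wells, clearly raised with cadmium alone, and about equally raised with cadmium plus Gap20. Heptanol and Gap26 should each pull both readings towards the untreated level, though probably not all the way, with Gap26 against Gap20 being the more specific comparison.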